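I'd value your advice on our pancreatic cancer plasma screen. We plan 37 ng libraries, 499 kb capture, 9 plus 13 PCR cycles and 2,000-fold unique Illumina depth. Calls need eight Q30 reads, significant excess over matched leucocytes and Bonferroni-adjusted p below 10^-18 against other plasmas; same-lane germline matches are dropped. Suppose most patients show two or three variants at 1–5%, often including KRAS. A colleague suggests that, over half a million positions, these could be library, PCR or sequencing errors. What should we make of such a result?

The useful comparison is between the read counts observed and those that errors could supply. A 37 ng input contains about 11,000 haploid genomes, so 2,000-fold unique depth is plausible. Variants at 1–5% then have about 20–100 supporting reads. Q30 sequencing errors contribute at most around two reads per position, divided among three alternative bases. Across 499 kb, the eight-read rule alone might admit occasional noise, but random errors reaching twenty identical reads are vanishingly unlikely, even allowing for 1.5 million possible substitutions.

PCR and library errors deserve separate treatment because they can be copied. However, an error in the first cycle still descends from just one starting molecule, representing roughly 0.05% of the unique depth, and its copies largely collapse on duplicate removal. Reaching 1% requires the same change in about twenty independent molecules. Damage-prone or poorly aligned positions can generate recurrent errors, but these should also appear in leucocytes or other plasmas, which is what the two comparisons test. The extreme p value need not be literally accurate for that protection to work. Errors would also have no reason to favour activating KRAS codons while varying in substitution between patients.

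Real DNA from the wrong source is the remaining possibility. Blood-cell clones large enough to contribute 1–5% should generally be visible in matched leucocytes, while the same-lane filter removes germline variants carried over from neighbouring samples. Neither is likely to explain this pattern across most patients.

The result is best read as real somatic variation, predominantly from circulating tumour DNA, and technical error is a poor explanation for it. Droplet digital PCR or matched tumour sequencing can confirm individual calls that will guide decisions. Negative samples remain less informative, because eight reads sets a detection floor of about 0.4% before the other filters apply.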